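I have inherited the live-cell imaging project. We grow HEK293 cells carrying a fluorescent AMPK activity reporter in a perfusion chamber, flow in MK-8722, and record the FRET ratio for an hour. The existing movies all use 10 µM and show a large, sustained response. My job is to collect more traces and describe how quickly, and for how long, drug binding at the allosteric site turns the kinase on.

These traces arise when AMPK phosphorylates the reporter, whatever switched the kinase on. At 10 µM, MK-8722 can also slow mitochondrial ATP production, so I could be timing a rise in AMP along with drug binding. Knocking out AMPK would erase both contributions.

I need a lower working concentration before fitting any kinetics. I will image separate chambers across 0.1 to 10 µM, with vehicle and a phenformin control for energy stress. Sister dishes, given the same medium and timing, will be blotted for phospho-ACC, phospho-raptor and AMPK phospho-Thr172. I will keep the smallest concentration that gives strong substrate phosphorylation with Thr172 close to resting levels. I expect roughly 1 µM or below, although that guide comes from only a few cell types.

A climbing Thr172 signal would make me suspicious, but protection from phosphatases could also explain it. To settle that, I would image cells expressing either wild-type γ1 or its AMP-insensitive R299G version. The direct response should remain in the mutant, and any AMP-driven portion should fade.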